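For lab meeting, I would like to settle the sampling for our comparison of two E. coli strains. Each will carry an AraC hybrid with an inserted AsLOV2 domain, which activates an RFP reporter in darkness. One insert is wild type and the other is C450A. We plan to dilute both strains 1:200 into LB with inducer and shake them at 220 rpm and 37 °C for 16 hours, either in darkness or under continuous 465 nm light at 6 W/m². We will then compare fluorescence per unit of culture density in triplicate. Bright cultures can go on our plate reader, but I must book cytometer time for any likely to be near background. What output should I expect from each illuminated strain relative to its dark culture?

We can start with wild type. Light forms the cysteine-flavin adduct and loosens the Jα helix, which should disable this dark-active hybrid. After a 1:200 dilution, little inherited RFP will remain per cell, so we could be near background.

We would ordinarily call C450A dark-locked and expect it to stay bright. But it has only lost the adduct-forming cysteine, and its flavin still absorbs blue light. In a reducing cytoplasm, that flavin can be photoreduced to the neutral semiquinone. This protonates N5, just as adduct formation does, and can trigger the same structural change. A mutant that looks inert after a brief pulse in clean buffer might therefore switch in our cultures.

Is our light too weak for that? At 465 nm, photons carry about 257,000 J/mol, so we supply 6/257,000, or 0.000023 mol/m²/s. Multiplying by a flavin cross-section of roughly 2,300 m²/mol gives about 0.05 excitations per second before shading. Sustained for 16 hours, that could let even inefficient reduction matter.

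Would shaking keep the flavin oxidized? It helps, but dense LB cultures become oxygen-limited even at 220 rpm, so we cannot count on it. RFP made before the flavin becomes reduced would persist, though, which could leave the mutant at an intermediate level.

Light might also slow growth or bleach RFP. Dividing by density handles much of the first, and RFP absorbs relatively weakly at 465 nm, so both are probably smaller effects. Still, we should not treat a drop in C450A as pure light damage and normalize it away.

We should expect wild type to fall far below its dark culture, and C450A probably to fall too, possibly nearly as far. We can be confident about wild type, but the mutant's response is an inference and its size is uncertain. Let's book the cytometer for both illuminated strains, running dark aliquots alongside so that each ratio comes from one instrument.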